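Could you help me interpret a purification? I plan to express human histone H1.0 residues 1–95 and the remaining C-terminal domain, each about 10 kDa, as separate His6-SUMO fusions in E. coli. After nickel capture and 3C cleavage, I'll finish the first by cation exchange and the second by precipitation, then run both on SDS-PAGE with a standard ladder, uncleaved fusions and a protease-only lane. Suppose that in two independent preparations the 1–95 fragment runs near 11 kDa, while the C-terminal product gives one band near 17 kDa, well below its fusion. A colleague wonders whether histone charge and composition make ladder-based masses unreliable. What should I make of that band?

SDS-PAGE reports mass only when a protein binds SDS and carries charge much as the ladder proteins do. The H1.0 C-terminal domain is roughly 40% lysine, with few large hydrophobic residues. Its positive charge offsets much of the negative charge from bound SDS, so it migrates slowly. Full-length H1 likewise runs near 30 kDa despite weighing about 21 kDa.

Your colleague is therefore right, and 17 kDa should not be taken as the product's mass. It is a plausible position for the correctly cleaved 10 kDa domain. The 1–95 fragment has a more ordinary composition, so its near-normal migration cannot calibrate the other half. The drop from the fusion supports cleavage, and the protease-only lane lets you exclude 3C, but repeating the preparation would simply reproduce any migration anomaly.

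The band is probably your domain, although free His6-SUMO also runs in this region, so position alone cannot identify it. Measure the intact mass by mass spectrometry, which will distinguish the two and reveal any truncation, before changing the construct or purification.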